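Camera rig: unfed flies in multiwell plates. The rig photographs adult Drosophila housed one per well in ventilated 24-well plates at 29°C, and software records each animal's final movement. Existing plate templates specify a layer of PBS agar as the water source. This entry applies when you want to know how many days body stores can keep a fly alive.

1. Fill wells with 2% agar containing only the holidic diet's buffer, salts and trace metals at published concentrations, added after cooling to 60°C. On PBS, death can come days before stores would run out.
2. Book ten days and renew plates every other day, because the longest survivors may last about that long.
3. Reserve flies for dissection through day seven, since some lipid changes emerge late.
4. Include PBS and water agar wells, and measure triglyceride and glycogen near death, because evidence for the benefit is still slim.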